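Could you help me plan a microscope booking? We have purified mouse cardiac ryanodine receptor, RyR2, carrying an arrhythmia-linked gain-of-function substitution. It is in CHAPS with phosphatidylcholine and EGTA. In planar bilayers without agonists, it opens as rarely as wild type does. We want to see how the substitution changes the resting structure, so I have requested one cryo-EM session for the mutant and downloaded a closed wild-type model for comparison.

Before booking, record both proteins under mild stimulation, starting with 2 mM ATP at 40 nM free calcium. Resting traces conceal sensitization because neither channel does much. CHAPS with lipid can itself act as an activator, so a mutant with weakened closed-state contacts may freeze mostly open while wild type stays shut. If your stimulated mutant is much more active, prepare for that possibility.

Replace the downloaded model with your own wild type, matching detergent, buffer, grid support and processing. This matters especially for RyR2, because the evidence comes from one skeletal muscle mutation and detergent is only the probable cause. Your controls must establish the direction of any bias.

Classify a pilot of each, assigning states by inner helices and gate radius. Then budget N/(p × f) micrographs, where N is the particles required, p is usable particles per micrograph, and f is the fraction in the rarest state you need. Add a margin for the mutant, whose closed class may be scarce or unusable.

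Compare closed with closed, and check that open fractions rank like the stimulated recordings. Those fractions are not open probabilities in the heart.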